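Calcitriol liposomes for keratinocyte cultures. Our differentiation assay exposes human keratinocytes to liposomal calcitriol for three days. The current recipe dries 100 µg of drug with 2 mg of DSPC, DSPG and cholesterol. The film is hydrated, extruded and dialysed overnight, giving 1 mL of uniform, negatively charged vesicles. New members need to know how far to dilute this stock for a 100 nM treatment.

1. Expect only about 2% of the calcitriol to remain, because cholesterol-containing DSPC liposomes retain it poorly. Diluting by the input amount would deliver roughly 2 nM instead of 100 nM.
2. Estimate the stock in µM as 2.4 × µg added × fraction retained / final mL. This recipe gives about 5 µM, calling for a fiftyfold dilution.
3. Replace DSPC with unsaturated DOPC unless you need a rigid membrane. Retention rises to about 60%, so the cells receive far less lipid per dose. Exchanging DSPG for cationic DPTAP will not help.
4. Assay calcitriol and lipid by reversed-phase chromatography before extrusion and after dialysis, because size and zeta potential look similar at either loading. Percent loading is 100 × final drug concentration / initial drug concentration, corrected for volume changes. Lipid recovery shows whether vesicles were lost too.
5. Dilute each batch by its measured content, and give control wells equal lipid as empty liposomes. The planning percentages come from one laboratory and may shift with your recipe.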